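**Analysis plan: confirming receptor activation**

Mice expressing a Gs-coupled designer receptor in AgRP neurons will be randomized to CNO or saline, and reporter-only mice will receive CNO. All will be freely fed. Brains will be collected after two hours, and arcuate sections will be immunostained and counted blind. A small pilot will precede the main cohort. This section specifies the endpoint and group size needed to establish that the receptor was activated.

The receptor's Gs coupling determines the endpoint. In AgRP neurons, Gq induces c-fos, whereas Gs can increase phosphorylated CREB (pCREB) and feeding while c-fos stays flat. Borrowing a Gq effect size could overstate the c-fos difference by tens of percentage points.

Our primary endpoint will therefore be the percentage of reporter-labelled cells positive for pCREB per mouse. Groups will contain 16(σ/Δ)² + 1 mice, using the pilot's pCREB difference Δ and between-mouse standard deviation σ, for approximately 80% power at two-sided α = 0.05. Because supporting evidence is sparse, we will also measure c-fos, without using it to exclude animals.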